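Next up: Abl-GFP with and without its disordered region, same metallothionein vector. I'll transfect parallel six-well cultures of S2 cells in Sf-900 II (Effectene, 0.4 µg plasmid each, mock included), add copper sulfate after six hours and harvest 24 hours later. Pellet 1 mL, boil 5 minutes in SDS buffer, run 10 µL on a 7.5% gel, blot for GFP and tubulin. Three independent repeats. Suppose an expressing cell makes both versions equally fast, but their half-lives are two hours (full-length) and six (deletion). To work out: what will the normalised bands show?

Let's follow one cell. During the first six hours it takes up DNA complexes, but its metallothionein promoter is mostly quiet. Copper arrives, message builds over the next few hours, and protein starts accumulating. The copper stays in the medium, so synthesis should continue until harvest. A few minutes of pelleting is short beside even a two-hour half-life, and boiling in SDS stops turnover.

With equal synthesis and unlimited time, we would get levels proportional to half-life, or three to one. Our first worry is whether the cell has had long enough. In 24 hours, full-length protein passes through twelve half-lives and reaches its plateau, while the deletion passes through four and reaches about 94% of its own. That gives us about 2.8. Synthesis may also keep climbing as plasmid reaches the nucleus, leaving the longer-lived protein further behind its plateau. Even if we let synthesis rise linearly for the whole day, though, we get roughly 2.3.

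Our cell may also be growing and dividing, which dilutes both proteins. If we assume a doubling time of roughly 24 hours and constant synthesis per cell, the effective half-lives become about 1.8 and 4.8 hours, and the ratio at harvest is about 2.5. Again, the difference is only trimmed.

Finally, our cell is lysed with many untransfected neighbours, which supply tubulin but no GFP. Tubulin therefore cannot correct for transfection efficiency. To erase the difference, however, the deletion would have to transfect about 2.5 times less well, which is unlikely in parallel cultures with the same vector. Its smaller plasmid actually supplies slightly more copies in 0.4 µg, nudging the ratio upward.

So we should see a faster-migrating deletion band roughly two to three times as strong as full-length after normalisation, most likely around 2.5 times, given comparable transfer and unsaturated signals. The mock should show tubulin but no Abl-GFP band.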